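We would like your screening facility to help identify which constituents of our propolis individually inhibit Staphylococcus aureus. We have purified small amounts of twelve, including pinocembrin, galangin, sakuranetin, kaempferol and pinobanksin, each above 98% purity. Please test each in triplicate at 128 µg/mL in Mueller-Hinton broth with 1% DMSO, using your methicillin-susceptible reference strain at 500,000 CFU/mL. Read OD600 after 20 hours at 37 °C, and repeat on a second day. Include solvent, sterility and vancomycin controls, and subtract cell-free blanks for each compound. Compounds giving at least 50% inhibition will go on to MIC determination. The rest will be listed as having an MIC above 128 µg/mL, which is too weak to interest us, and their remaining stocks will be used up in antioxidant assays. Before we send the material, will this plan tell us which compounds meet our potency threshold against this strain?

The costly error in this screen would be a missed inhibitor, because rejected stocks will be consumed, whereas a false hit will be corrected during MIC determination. Two of the named compounds carry a particular risk of being missed. Experimental testing of kaempferol and galangin, rather than any general principle, suggests that they can work better against S. aureus at lower concentrations than at higher ones. A compound with an MIC near 32 µg/mL may only delay growth at 128, leaving a turbid well by 20 hours. The evidence is limited, the mechanism is unknown and laboratories report differing results, so this is a possibility to test in the facility's own strain.

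None of the proposed controls would reveal it, since no well contains a lower dose. The screen could thus label one of the most potent constituents as too weak, and the request should be amended before shipping.

It should specify 128, 64, 32, 16 and 8 µg/mL for every compound, each in 1% DMSO with its own cell-free blank. Anything reaching 50% inhibition at any step should be retained for MIC determination, extending downward if the lowest well is inhibited. The final report should give the lowest concentration that reproducibly prevents growth, together with any higher ones at which growth returns.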